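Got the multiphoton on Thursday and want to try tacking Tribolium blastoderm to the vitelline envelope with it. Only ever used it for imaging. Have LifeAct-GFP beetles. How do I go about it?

Scan a short line at high power right where the cells touch the envelope, and treat Thursday as a dose-finding session. The method comes mainly from Drosophila, so these settings are starting guesses.

1. Beforehand, ask the facility to approve the burns, show you the bleach or region scan mode, and measure power at the objective, since percentages don't transfer between systems.
2. Time a collection to give 30 or so eggs at uniform blastoderm, before the serosa starts spreading. Stagger the batches so that they don't all mature at once.
3. Rinse off the flour, dechorionate gently in dilute bleach and wash well. Mount in halocarbon oil with spacers and access to air, with the target against the coverslip.
4. Image at about 920 nm with a high-NA water lens. Find the apical actin and the faintly autofluorescent envelope, choose a place with no gap between them, and focus on that contact. In Drosophila, tacks made just 2 to 5 µm deeper tend to hold at first and then let go. Tribolium may differ, so note the depth of each burn and how long it holds.
5. Stay at that wavelength and scan a 20 to 40 µm line in one plane for about half a second in total. Try roughly 50, 100, 150 and 200 mW, with three eggs each. Switch off or shutter the detectors during burns.
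6. Return to imaging power and look. You want a thin, persistent, often bright scar with intact neighbors. A dark line that recovers is bleaching, while a lasting bubble, gaping wound or leaking yolk means too much.
7. Film every 2 minutes for at least an hour, continuing through the whole movement you want to block. A real tack stays fixed relative to the envelope as nearby cells flow past. LifeAct also gathers at wounds, so brightness alone proves little.

Make your first tacks away from the anterior ventral blastoderm, which attaches to the envelope naturally and could fool you. Keep unburned eggs on the same slide, and check both groups the next day.

If the marks slide, refocus closer to the envelope and add a second pass before raising power. If the tissue tears, try a row of gentler spots.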